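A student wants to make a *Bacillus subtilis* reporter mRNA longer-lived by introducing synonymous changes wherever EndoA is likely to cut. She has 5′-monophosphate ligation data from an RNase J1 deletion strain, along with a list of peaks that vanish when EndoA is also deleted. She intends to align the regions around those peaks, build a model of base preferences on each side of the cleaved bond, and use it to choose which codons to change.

The model needs the bond's position, so work out how a cut becomes a peak. Let c be the first nucleotide after the cut, with coordinates increasing along the RNA.

EndoA leaves a hydroxyl at c, which cannot be ligated and yields almost no reads. In this strain, an unidentified activity removes two nucleotides and exposes a monophosphate. The first clear peak is therefore at p = c + 2, giving c = p − 2. For minus-strand genome coordinates, add two instead.

Trimming can continue. Counting c as +1, guanosine at +6 is associated with only the 2-nt shift, a pyrimidine with shifts of 2 and 4 nt, and adenosine with additional shifts of 5 nt or more. These preferences may partly reflect fragment stability.

Aligning raw peaks would thus displace the motif, blur it, and count some cuts repeatedly, so the chosen mutations could leave recognition intact. She should inspect each cluster, correct its first peak, and align once per cut. Before recoding, she should verify c with a kinase-treated library.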